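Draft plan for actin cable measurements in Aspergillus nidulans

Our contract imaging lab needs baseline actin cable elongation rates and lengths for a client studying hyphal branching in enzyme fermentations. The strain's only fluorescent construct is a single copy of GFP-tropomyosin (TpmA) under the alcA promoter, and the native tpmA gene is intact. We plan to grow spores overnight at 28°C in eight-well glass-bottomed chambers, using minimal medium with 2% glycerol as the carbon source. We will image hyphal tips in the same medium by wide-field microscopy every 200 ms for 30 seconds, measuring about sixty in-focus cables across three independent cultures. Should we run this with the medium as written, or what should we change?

It helps to know why glycerol is the customary carbon source for imaging alcA fusions. Glucose represses this promoter, ethanol and threonine induce it strongly, and glycerol permits modest expression. That middle setting suits a protein that must be visible without being abundant, provided the fungus does not depend on the tagged copy for its whole supply.

Your strain meets that condition. If the fusion were its only tropomyosin, weak expression or interference from GFP could leave cables unstable. Here the native gene supplies normal protein, and the fusion serves as a tracer. Too much tracer could still matter, because tropomyosin stabilises actin filaments and might lengthen cables. However, a single copy without an inducer is already a conservative arrangement. Adding threonine would increase that risk, while adding glucose could remove the signal you need.

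Next, consider whether expression stays steady. A small inoculum is unlikely to exhaust 2% glycerol overnight, and imaging in the same medium avoids a carbon shift just before measurement. Hyphae generally grow more slowly on glycerol than on glucose, so the values need not equal those in a fermenter. The client has asked for a baseline, though, and a defined medium provides one.

Finally, the recording must suit the structures. Cables growing at a few tenths of a micrometre per second move very little in 200 ms, yet can extend several micrometres in 30 seconds, so their ends can be followed. Hyphae are thin enough for wide-field imaging, and choosing in-focus cables limits errors from ends leaving the plane. Three independent cultures let you see how much preparations vary.

Run the plan as written, using minimal medium with 2% glycerol for both growth and imaging. I am confident that this is the appropriate medium for your strain, and nothing needs changing.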